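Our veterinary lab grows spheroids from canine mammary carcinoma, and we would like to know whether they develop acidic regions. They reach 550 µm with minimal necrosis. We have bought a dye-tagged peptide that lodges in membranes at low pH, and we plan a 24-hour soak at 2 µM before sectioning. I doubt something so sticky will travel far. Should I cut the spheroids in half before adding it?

Keep them intact, because cutting disturbs the pH gradient. If your probe is pH-low insertion peptide (pHLIP) variant 3, acid-driven retention over that day should more than offset poor penetration. Look for moderate nonspecific edge staining, a minimum about 50-100 µm inward, and a center that far outshines both.

Treat parallel spheroids with non-inserting K-pHLIP. Wash, fix, cut equatorial cryosections, and plot background-subtracted fluorescence against depth. Acidic tissue begins where pHLIP alone rises past the minimum. This profile is known from one colorectal line, so use that control to confirm it in your canine cells.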